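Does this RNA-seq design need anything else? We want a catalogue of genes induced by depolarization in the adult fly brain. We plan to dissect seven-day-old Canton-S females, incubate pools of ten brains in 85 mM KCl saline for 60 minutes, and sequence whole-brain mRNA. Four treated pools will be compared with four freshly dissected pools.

Move your harvest to 90 minutes. A catalogue made after 60 minutes of KCl will consist mostly of stress genes, with the activity markers hr38 and sr only about doubled. By 90, the list is almost three times as long and the changes are bigger. An hour suits optogenetic or thermogenetic firing, but that schedule transfers poorly to KCl.

Also add pools that spend the whole incubation in normal saline. Against fresh brains alone, anything induced by sitting in a dish will look like a potassium response.

Before paying for libraries, run hr38 and sr qPCR at 0, 60 and 90 minutes in both buffers. Keep 90 if induction over saline is greater then, or take 60 if it is already as strong. If saline raises the markers equally, improve your handling. If neither marker moves, check the buffer and depolarization. If you can't run qPCR, simply use 90.

Expect weaker marker responses and a largely different list than those other stimuli give in living flies. Describe your catalogue as KCl-induced genes, and use a second stimulus to pick out general activity responses.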